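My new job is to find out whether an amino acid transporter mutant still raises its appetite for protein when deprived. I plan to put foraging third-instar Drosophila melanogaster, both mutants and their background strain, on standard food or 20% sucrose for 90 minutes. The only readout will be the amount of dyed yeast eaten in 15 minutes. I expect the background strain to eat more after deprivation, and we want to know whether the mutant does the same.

I remember that this treatment also makes larvae thirsty, roughly doubling their drinking. That causes trouble when someone takes another behavior, such as fast crawling, as a sign of protein hunger. Crawling returns to about normal after a quarter of an hour on plain water, so a claim of that kind needs a water rescue with matched handling.

Here, though, I am measuring yeast intake and nothing else, and there are two good reasons to read it as appetite for missing nutrients. It rises in larvae starved on wet paper, which drink normally, so the increase does not require thirst. It also stays normal on complete food containing 20% sucrose, so the sugar does not produce it when nutrients are present. The ordinary design answers this question.

1. I will collect foraging third instars of matched age from both strains, leaving out any that have begun to wander.

2. I will divide each strain between standard food and paper soaked in 200 g/L sucrose, staggering the starts so that every dish gets 90 minutes.

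3. I will give all groups the same brief rinse and move them to dyed yeast, made as one batch, for 15 minutes.

4. I will wash off external dye, homogenize equal numbers of larvae, clear the extracts and read their absorbance. Larvae given undyed yeast will supply the blank.

5. I will repeat this with independent collections, counting each dish as one replicate.

6. I will calculate deprived intake minus fed intake for each strain, and test whether those increases differ using the interaction between genotype and diet. Having fed larvae of both strains lets me see whether the mutant simply eats less all the time.

I will run the comparison as planned and report the rise in yeast intake as each strain's protein appetite response.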